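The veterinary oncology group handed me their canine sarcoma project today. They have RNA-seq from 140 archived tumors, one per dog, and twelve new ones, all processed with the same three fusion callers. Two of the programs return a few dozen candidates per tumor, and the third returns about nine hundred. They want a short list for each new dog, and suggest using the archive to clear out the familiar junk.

Most people would merge the archived calls and blacklist whatever is common. But my third program would write that blacklist almost alone, and any real fusion it also tends to invent would vanish. I'll keep caller identities and first require two callers within a sample, for old and new dogs alike. Then I'll divide the archived dogs meeting that rule by 140 and drop pairs above 10%, provided that comfortably exceeds the commonest canine driver's prevalence. These settings are unproven here, so I'll check that confirmed fusions survive, leaving each tested dog out of the table.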